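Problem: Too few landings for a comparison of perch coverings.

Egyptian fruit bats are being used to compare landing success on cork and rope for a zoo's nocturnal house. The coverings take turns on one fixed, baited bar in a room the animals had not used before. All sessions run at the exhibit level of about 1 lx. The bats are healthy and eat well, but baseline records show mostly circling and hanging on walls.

Likely cause: The bats have not learned where the bar is. This species can reach a familiar perch in faint light, yet may fail to learn a new location there, probably because it surveys rooms visually.

Remedy: Raise the lighting before replacing coverings or recruiting more animals.

1. Set about 28 lx, mark the bar's position, and distribute inaccessible fruit to control for odor.
2. Allow exploration until the bats find the bait.
3. Release them from different places, resting them three minutes after landings, until each reaches 80% success on two successive days.
4. Restore exhibit lighting with the layout untouched, and train until each meets that criterion again.
5. Compare coverings at exactly the marked position.

Score landings after repeated approaches as successes, and note direct ones separately. Some circling is normal in trained bats.

If trouble persists: Try further lit practice or gradual dimming, though neither has been validated. The remedy itself rests on little evidence, so confirm it from daily landing rates, and do not assume it suits less visual species.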